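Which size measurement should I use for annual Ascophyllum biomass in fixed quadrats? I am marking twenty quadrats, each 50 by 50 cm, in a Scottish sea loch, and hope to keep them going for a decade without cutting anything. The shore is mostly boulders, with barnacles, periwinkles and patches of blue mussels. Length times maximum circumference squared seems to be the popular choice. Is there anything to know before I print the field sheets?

Make your girth column the circumference around all shoots 2–3 cm above the holdfast, and use it from year one.

The popular formula needs a clean bundle of shoots. In a good year for mussel settlement, your plants may be stitched together by byssus with shells all through them. Taping that bundle overestimates mass, by 21% if the girth is a tenth too large, while unpicking it snaps shoots off your permanent plants. As mussels come and go, your record would show gains and losses that the seaweed never made. This warning rests on limited field experience, so add a fouling column and see how your own shore behaves.

On the sheet, give each holdfast one row. Plants taller than 10 cm get a length from holdfast to longest tip (L) and a basal girth (c). Those between 2 and 10 cm get a length only, and the tiniest get a tally mark.

For the conversion, find roughly 200 plants away from the quadrats, take identical measurements, and then cut, clean and weigh them. Regress log mass on ln(L × c), and see how L × c² and L alone perform as alternatives. The 2–10 cm class needs its own regression on ln(L). If you sample several sites, test for different slopes before combining them.

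With intercept a, slope b and residual variance v, a large plant's estimated mass is exp(a + b ln(L × c) + v/2). The last term corrects the bias from working in logs. Add up all the plants in a quadrat and divide by 0.25 m².

The price is perhaps double the scatter on the log scale, which makes small changes in single plants unreliable. Sloppy taping also matters at the base, so standardise height and tension, and measure a subset twice. Finally, harvest a few spare quadrats nearby to see whether your totals are realistic.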